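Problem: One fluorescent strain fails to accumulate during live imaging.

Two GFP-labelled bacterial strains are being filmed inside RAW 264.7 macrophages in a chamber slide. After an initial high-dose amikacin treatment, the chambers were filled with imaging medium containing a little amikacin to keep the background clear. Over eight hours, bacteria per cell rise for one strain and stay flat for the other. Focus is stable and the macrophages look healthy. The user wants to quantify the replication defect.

Reporting a replication defect now could credit the macrophages with the antibiotic's work. Amikacin is an aminoglycoside, and pinocytosis carries it into cells throughout the recording. It can hold back the more susceptible strain enough to create the entire difference. Showing that the dose barely kills in cell-free medium does not exclude this.

To resolve it, film again without antibiotics. First find the lowest concentration that sterilizes suspensions of both strains in culture medium within two hours. Treat the infected chambers for that long, rinse three times with warm medium, and refill with imaging medium lacking amikacin, penicillin and streptomycin.

Spread samples of chamber fluid on agar before, during and after filming. They should contain few bacteria per chamber compared with lysates of matching chambers. If they contain many, improve the initial kill and rinsing, exchange the medium at intervals, or record for less time.

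Compare final over initial bacteria per cell. Distrust a defect seen only in the more susceptible strain under amikacin. The effect's size is uncertain, particularly for bacteria confined to phagosomes, so check it with adjacent treated and untreated chambers.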